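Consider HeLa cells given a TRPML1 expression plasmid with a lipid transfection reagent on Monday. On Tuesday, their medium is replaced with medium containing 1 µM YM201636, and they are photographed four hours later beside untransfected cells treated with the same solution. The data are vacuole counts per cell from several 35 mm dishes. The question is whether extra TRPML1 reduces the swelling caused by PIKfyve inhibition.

The counts depend on dissolved inhibitor, which is the amount added minus any that precipitates. YM201636 can precipitate with transfection reagents, and aspiration leaves some reagent in transfected dishes only. The groups may therefore differ in dose as well as in TRPML1, however clear the stock looked.

The remedy is to remove the residue first. If aspiration leaves volume v and each wash adds volume W, then n washes leave a fraction [v/(v + W)]^n of the freely mixing residue. Repetition multiplies the benefit, although material stuck to surfaces may clear more slowly.

So wash every dish at least three times with 2 mL of warm complete medium, rocking and aspirating without drying the cells. Then add inhibitor prepared in fresh medium. Three is a practical starting point, since the amount of drug lost has not been established.

Because a tenth of this dose already causes mild vacuolation in four hours, vacuoles cannot certify delivery. Compare mock-transfected with untransfected responses, and look for particles against a transfected vehicle dish. If either check suggests loss, repeat with more washes.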